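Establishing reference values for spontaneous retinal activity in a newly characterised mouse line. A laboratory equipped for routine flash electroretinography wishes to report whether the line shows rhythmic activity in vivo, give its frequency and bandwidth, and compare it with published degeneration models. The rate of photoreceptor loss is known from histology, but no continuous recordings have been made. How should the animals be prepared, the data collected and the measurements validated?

Record continuous corneal signals in darkness from mutants and wild-type littermates, and confirm that any rhythm is retinal before assigning reference values. The flash ERG rig should suffice if it permits continuous acquisition.

1. Choose three ages from the histology, covering partial, near-complete and established photoreceptor loss. Start with eight to ten animals per genotype and age, of both sexes, and include rd1 or rd10 positive controls.
2. Dark-adapt overnight and prepare under dim red light. Use ketamine/xylazine (about 100/10 mg/kg) throughout, including terminal sessions. Urethane can slow the rd1 rhythm and narrow its peak, so it risks understating both frequency and bandwidth. Omit benzodiazepines, which can suppress the rhythm. Maintain 37 °C, dilate the pupils and lubricate the corneas.
3. Use corneal electrodes with a consistent reference, sampling at 1 kHz or more with a passband of about 0.3 to 300 Hz. Record ECG and breathing simultaneously, because both can overlap the frequencies of interest.
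4. Collect ten minutes at a fixed time after induction, such as 15 minutes, before delivering any flashes.
5. Inspect spectrograms, reject artefacts and analyse equal durations using four-second Hann windows with 50% overlap. Fit the aperiodic background and peaks over roughly 1 to 30 Hz. Report centre frequency, power above background and full width at half maximum, noting that widths near 0.5 Hz approach the resolution limit.
6. Count a rhythm as present when it exceeds a threshold derived from controls and appears in both halves of the recording. Check recovery of synthetic peaks added to control traces, and repeat a subset on another day.
7. Confirm that peaks do not track heartbeat or breathing and disappear post mortem. Suppression by intravitreal glutamate receptor blockers, against vehicle, supports a retinal origin. If corneal recordings are negative, try a multielectrode array on isolated retina before concluding absence.

Report prevalence and confidence intervals with the animal as the unit, and state the anaesthetic, since awake values may differ. Published values are roughly 10 to 15 Hz for rd1 and 5 Hz for rd10, but many come from isolated retina, and in vivo values are comparable only under the same anaesthetic, so your own positive controls provide the fairest comparison.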